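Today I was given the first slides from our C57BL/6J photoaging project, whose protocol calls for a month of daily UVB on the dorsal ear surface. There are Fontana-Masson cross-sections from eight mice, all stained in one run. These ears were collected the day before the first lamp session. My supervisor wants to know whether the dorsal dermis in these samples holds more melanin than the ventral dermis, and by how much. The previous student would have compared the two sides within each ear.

The standard analysis compares the faces within an ear, and its weakness appears when the shaded face stands in for an untreated baseline after repeated one-sided UVB. Shaded dermal melanin can then fall while the total remains near normal, making the exposed face's increase look too large. Although the evidence comes from only one laboratory, I would want shams for that sort of question.

These ears, though, were collected before any irradiation. Neither face can have responded to the lamp, and I am being asked about a natural difference between two anatomical sides. The within-ear comparison answers that directly, so I will go ahead with it.

1. I will choose intact sections from comparable positions along the ear and confirm which side is dorsal.
2. I will photograph them with fixed settings and use one thresholding rule throughout.
3. On either side of the cartilage, I will outline the dermis, leaving out the epidermis and treating hair follicles consistently.
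4. I will record melanin-positive area per millimeter of ear length, plus area fraction. The first suits a question about amount, since the two dermal layers may differ in thickness.
5. I will average the sections to get one dorsal and one ventral value for each mouse, giving eight pairs.
6. I will subtract ventral from dorsal for every mouse, plot the pairs, and report the mean difference with a paired 95% confidence interval. If my supervisor prefers a fold difference, I will average the log ratios and back-transform the mean and its interval.

Pairing works in my favor here because it accounts for mouse-to-mouse variation in overall pigmentation. If the interval for the difference lies above zero, I will say that the dorsal dermis holds more melanin in these unirradiated ears. I need no additional animals to answer the question.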